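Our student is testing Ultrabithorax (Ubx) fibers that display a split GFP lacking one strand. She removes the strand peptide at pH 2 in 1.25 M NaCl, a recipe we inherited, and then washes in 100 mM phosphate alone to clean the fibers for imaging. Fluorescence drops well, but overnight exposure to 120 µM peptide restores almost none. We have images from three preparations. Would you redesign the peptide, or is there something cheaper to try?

Your washes contain no NaCl, so the protection disappears just as the protein refolds. Raising the pH restores the negative charges around the open pocket, which then probably grip the positive Ubx scaffold. A redesigned peptide would meet the same obstruction.

Have her take unused fibers and keep 1.25 M NaCl in both solutions: the 100 mM glycine-HCl strip at pH 2.0 and all three 100 mM sodium phosphate washes at pH 8.0. Anything from 1.0 to 1.25 M should serve. She should not compromise at 0.5 M, which screens too weakly, or go up to 1.5 M, where residual fluorescence obscures binding, perhaps through trapped peptide.

Only after refolding should she switch to 0.5 M NaCl in the same phosphate buffer for the overnight peptide incubation at 25°C. She should carry peptide-free fibers alongside, and normalize green readings by diameter, blue dityrosine signal and finally untreated fibers.

The mechanism has not been shown directly, so include her present washes as a control. Recovery only after salty washes would support this diagnosis.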